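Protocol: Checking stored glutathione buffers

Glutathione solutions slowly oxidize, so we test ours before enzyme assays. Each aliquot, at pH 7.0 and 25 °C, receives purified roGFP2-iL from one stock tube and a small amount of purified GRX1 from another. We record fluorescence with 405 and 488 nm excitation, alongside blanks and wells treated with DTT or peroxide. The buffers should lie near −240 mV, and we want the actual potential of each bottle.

1. Use the ordinary roGFP2-iL midpoint, −238 mV. A different value can be needed when glutaredoxin is covalently fused to a roGFP, because the attached domain may alter the sensor's disulfide stability. Here the proteins come from separate stocks. GRX1 only speeds the exchange with glutathione, so the free sensor's midpoint holds.
2. Keep the wells sealed and wait for a steady signal, because the calculation assumes equilibrium and air oxidizes the sample.
3. Subtract the blanks and form the 405/488 ratio, R. Take Rred from the DTT wells and Rox from the peroxide wells. Divide oxidized by reduced intensity at 488 nm to obtain k, which accounts for the two states' unequal brightness.
4. Find the oxidized fraction with OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Accept values from about 0.1 to 0.9, since small errors are magnified outside that range.
5. Calculate E = −238 + 12.85 ln[OxD/(1 − OxD)] in mV. No pH correction is needed at 7.0.
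6. Label the bottle with the potential, midpoint and pH so that the result can be traced.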